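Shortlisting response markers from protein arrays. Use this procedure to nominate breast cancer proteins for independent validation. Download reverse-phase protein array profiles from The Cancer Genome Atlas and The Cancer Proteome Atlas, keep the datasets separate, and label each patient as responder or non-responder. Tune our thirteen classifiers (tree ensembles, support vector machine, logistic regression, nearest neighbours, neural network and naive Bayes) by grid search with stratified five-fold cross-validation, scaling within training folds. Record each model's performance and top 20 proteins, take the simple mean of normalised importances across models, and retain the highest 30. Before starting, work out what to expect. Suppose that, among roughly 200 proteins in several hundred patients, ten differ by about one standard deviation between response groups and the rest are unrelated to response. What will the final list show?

The simple mean gives weak classifiers the same vote as strong ones and combines importances that measure different things. Nearest neighbours, for example, has no built-in importance and needs a substitute such as permutation importance. This could scramble the shortlist if the real effects were barely above noise.

Here they are far above it. With 300 patients in reasonably balanced groups, the standard error of a group difference is roughly 0.12 standard deviations. The real differences are therefore about eight standard errors, while the largest chance difference among 190 unrelated proteins should be about three. Most models will favour the same real proteins, and weaker models will add scatter without displacing them. Correlated markers may share importance and change places, but they have ample room within 30 slots.

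Expect all or nearly all ten real markers at the top of the list, recurring across the models' top 20s, followed by a drop in mean importance. The remaining 20 or so entries will be unrelated proteins, because the procedure always retains 30. Their ranks will change when patients are resampled. The two datasets should give similar leaders, although The Cancer Proteome Atlas draws on Cancer Genome Atlas tumours, so even chance entries may recur in both.

Run the procedure as written and take the ranked list into a separate cohort, where roughly ten of the 30 should validate.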